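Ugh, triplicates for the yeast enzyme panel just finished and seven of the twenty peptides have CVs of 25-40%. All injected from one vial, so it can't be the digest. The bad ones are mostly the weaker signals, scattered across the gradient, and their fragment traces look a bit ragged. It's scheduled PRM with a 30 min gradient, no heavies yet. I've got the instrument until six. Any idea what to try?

My bet is too few ions per scan, given that the weak peptides have the ragged traces. Check points per peak and injection times in your existing files first.

1. If injection times hit their maximum but you have plenty of points, double the maximum (or accumulation time on a TOF), keeping 8 to 10 points per peak.
2. If you have fewer than eight points, narrow the scheduling windows to about two minutes, provided retention is stable.
3. If both look fine, drop noisy or interfered fragments and sum the best three to five.

Then run triplicates targeting only the bad seven, with 120 to 250 ms fills as cycle time allows. If CVs tighten, reschedule or split the panel. Otherwise, try loading two to three times more.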